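When is a preference only apparent? An antibody against the middle of the protein α2δ1 detects it in precipitates of one receptor subunit and misses it with others, although it accompanies them all. Sugars possibly obscure that site in some of the bound protein.

Similarly, an abundant HIV envelope protein can barely stain with an antibody whose site lies beneath a sugar chain, and so looks scarcer than its relatives. In both cases, unequal recognition passes for unequal amount.

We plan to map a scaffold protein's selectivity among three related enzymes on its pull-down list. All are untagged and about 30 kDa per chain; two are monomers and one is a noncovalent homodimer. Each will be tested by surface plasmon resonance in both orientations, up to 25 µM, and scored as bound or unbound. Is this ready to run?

The targets differ in assembly, and any binding comparison shortchanges the one whose site is least exposed. A neighbouring subunit could obstruct the scaffold as the sugar obstructs the antibody, making the scaffold seem selective against the dimeric enzyme.

The plan needs another branch, because a homodimer can fail in both orientations yet bind as a monomer, apparently through the subunit interface. Unlike an antibody, the scaffold can't be exchanged for another probe. If the dimer is negative, pulse a lightly coupled surface of it with 10 mM glycine for 30–60 seconds, trying pH 3 first and approaching pH 2 as needed. Confirm that the immobilized signal halves, reinject the scaffold and an unrelated control protein, and score dimer and monomer separately.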